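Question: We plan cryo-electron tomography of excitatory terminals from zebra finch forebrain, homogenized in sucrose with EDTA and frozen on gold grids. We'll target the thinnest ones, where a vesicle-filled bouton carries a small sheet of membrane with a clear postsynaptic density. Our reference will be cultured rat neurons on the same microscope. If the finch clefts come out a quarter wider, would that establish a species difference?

Best answer: You would be comparing fragments from one animal with whole cells from another. A junction can survive being ripped out and yet settle at a new spacing, since staying attached requires only that some connections hold. Any such shift gets added to the biological difference you wanted.

Here all the ripping falls on the finch side, and your small sheets are the remains of torn postsynaptic cells. If they sit farther out than they did in life, you will award birds a wide cleft that they don't have.

That is only a suspicion in finches, but rat hippocampal terminals with open patches can measure roughly 40 nm against an intact 31 nm, with the density looking fine. The evidence is limited and the cause unproven, yet that 30% would cover your entire effect. Rat terminals with a sealed postsynaptic compartment remain near 32 nm, which suggests your control.

Spin the homogenate at 800 g for 10 minutes and image the supernatant, including the bulkier terminals. Sort them into sealed, open and uncertain before measuring, and compare classes within each preparation. If opening goes with widening in finches too, the sealed ones should be consistently narrower. Base any species claim on intact finch synapses, or on sealed terminals shown to match them.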